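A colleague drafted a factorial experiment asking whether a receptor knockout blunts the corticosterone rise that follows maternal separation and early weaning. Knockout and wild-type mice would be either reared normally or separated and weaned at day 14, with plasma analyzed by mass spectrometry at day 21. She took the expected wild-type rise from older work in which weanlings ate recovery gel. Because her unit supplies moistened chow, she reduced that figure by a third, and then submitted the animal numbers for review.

The design needs a rise in wild-type mice for the knockout to blunt, and on chow there may be none. Pups weaned onto moistened complete chow can match controls in weight and resting corticosterone. Those fed only a low-protein, vitamin-free gel tend to be lighter and have higher levels, plausibly through malnutrition. Subtracting a third assumes that most of the effect survives the change of food. If it vanishes, neither more mice nor a more precise instrument will recover it.

She should first check the old gel's composition sheet, then pilot normally reared wild types against separated wild types on each candidate diet, using several litters per group. Approximately 16 × (SD/difference)² litters per group, using the SD of litter means, gives 80% power for the simple rise at a two-sided α of 0.05. The genotype interaction will need more.

If the chow difference is near zero, she should consider stress reactivity as the outcome, or use gel with growth-based humane endpoints and call the treatment combined separation and nutritional stress. The evidence comes from one strain, so her own pilot should decide.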